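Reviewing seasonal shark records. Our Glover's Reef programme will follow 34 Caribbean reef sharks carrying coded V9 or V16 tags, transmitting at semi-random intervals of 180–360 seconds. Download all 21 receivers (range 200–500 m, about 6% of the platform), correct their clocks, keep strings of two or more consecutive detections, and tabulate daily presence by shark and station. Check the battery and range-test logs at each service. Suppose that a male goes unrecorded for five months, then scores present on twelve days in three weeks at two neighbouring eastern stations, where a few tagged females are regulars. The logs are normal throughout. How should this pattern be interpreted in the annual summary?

If the summary wrongly reported this male's return, the error would have to lie somewhere that clock, battery and range checks cannot see. One candidate is code collision: overlapping transmissions from the resident females could be decoded as his identity by a perfectly healthy receiver.

A coded burst lasts roughly three to five seconds, and each tag transmits about every 270 seconds. With a few females in range, perhaps 5 to 10 percent of transmissions would overlap. Most collisions simply lose the detection, because error checking rejects the result, and only a small fraction yield a valid false code. To explain this record, the same false code would have to appear in consecutive detections, on twelve days and at two stations, after never passing the filter during five months at receivers the females regularly visit. Semi-random timing also prevents tags from staying in step. That explanation is very unlikely, and a glance at the raw intervals for spacing compatible with his tag would readily confirm the records.

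A second possible error lies in interpreting the silence. Normal logs show that the receivers worked, but they cover only about 6 percent of the platform. A shark could easily spend months on unmonitored reef or in deeper water beside it. This limits what can be said about his whereabouts during the gap, without weakening the later detections.

The summary should report genuine renewed presence of the male at the two eastern stations, on twelve days within three weeks, following five months without detection by the array. The pattern is consistent with a seasonal visit or a shift in local range. It does not establish that he left Glover's Reef, and overlap with females does not by itself demonstrate mating. Recurrence in later years would be needed to call the pattern seasonal.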